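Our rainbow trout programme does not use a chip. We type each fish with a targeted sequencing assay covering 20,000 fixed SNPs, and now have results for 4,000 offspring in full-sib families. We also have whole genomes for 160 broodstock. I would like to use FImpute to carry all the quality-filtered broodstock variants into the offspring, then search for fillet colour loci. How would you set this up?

A targeted panel is made by choosing sites that can be assayed uniquely, so it tends to skip duplicated DNA, which trout have in abundance. Whole-genome reads still cover that DNA, and reads from different copies can pile together and generate excess variant calls. As with a chip, you can end up with the most variants to predict where you have the fewest markers. Submitting everything unchecked risks poor genotypes there, or an aborted chromosome.

Start by counting working panel SNPs and broodstock variants per non-overlapping megabase. Against each chromosome's medians, flag low panel counts, especially alongside high variant counts. Should FImpute abort, drop the worst flagged stretch from the broodstock, offspring and map files, rebuild the indices and rerun, listing that stretch as untested. Leave other flagged stretches in place.

Density is only a warning, with no tested cutoff for your assay. To verify it, hold out each fifth of the broodstock in turn, retain only their panel sites, and impute them. Treat colour associations sceptically in windows where the mean correlation with the real genotypes falls below about 0.7.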